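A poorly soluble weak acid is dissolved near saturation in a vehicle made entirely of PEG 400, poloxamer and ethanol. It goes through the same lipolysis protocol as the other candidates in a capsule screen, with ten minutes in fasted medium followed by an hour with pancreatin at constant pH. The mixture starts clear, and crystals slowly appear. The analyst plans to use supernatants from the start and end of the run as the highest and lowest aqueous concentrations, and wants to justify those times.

Start with a mass balance. After correction for dilution, the aqueous concentration equals the total concentration minus whatever the centrifuge removes:

Aqueous = total − drug in dense oil − drug in precipitate.

A minimum partway through the run requires the subtracted terms to grow and then shrink. That can happen with medium-chain self-emulsifying formulations near saturation. Their digestion briefly moves drug into dense oil and precipitate before some returns, so the low sample belongs about 5 minutes after enzyme addition.

This vehicle, however, contains only PEG 400, poloxamer and ethanol. Lipase has nothing in it to digest, so there is no oil term from digested glycerides. The balance reduces to:

Aqueous = total − drug in precipitate.

At constant pH, crystals grow from the supersaturated solution until it approaches solubility. The aqueous concentration therefore falls or levels off, which puts the maximum at the start and the minimum at the end.

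The analyst should proceed as planned, sampling just after mixing and at the endpoint. Both samples should be centrifuged identically and assayed alongside an uncentrifuged portion.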